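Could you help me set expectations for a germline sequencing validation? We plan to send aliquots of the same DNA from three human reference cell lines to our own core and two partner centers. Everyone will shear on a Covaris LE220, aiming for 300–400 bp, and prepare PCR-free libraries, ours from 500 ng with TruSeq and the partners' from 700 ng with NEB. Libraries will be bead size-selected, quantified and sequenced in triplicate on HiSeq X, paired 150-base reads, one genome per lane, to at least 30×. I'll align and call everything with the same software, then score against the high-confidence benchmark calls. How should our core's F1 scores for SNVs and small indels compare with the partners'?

Your core should score essentially the same as the partners. With identical DNA, PCR-free libraries, the same instrument model and one pipeline, I would expect F1 at all three centers to be roughly 0.99 or better for SNVs and roughly 0.97 to 0.99 for small indels, with the exact level set mostly by your caller.

The differences in kit, input and realized insert size could undo this if they changed which bases were covered or introduced systematic errors. However, 500 ng is roughly 150,000 haploid genome copies, so even with modest conversion into library, both inputs supply far more unique molecules than 30× sequencing samples. Neither kit includes amplification, which is where library preparation usually adds most of its GC bias and slippage errors in repeats. Bead selection may shift inserts by some tens of bases between sites, slightly changing mate overlap and mapping in repeats. To cost many calls, though, inserts would have to be so short that overlap removed a large share of the effective depth, which is unlikely with your shearing target. At 30×, a heterozygous site has about 15 reads per allele, so losing a few percent changes very few genotypes. The high-confidence regions also exclude much of the sequence where insert size matters most.

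The expectation of equivalent performance therefore holds. As a rough guide, centers should fall within one or two tenths of a percentage point of each other for SNVs and within about a point for indels, with the remaining errors concentrated in homopolymers and tandem repeats everywhere. Tight triplicates may make a tiny site offset statistically detectable, but it should have no practical importance, and there is no reason to expect your core to rank lower for using TruSeq or 500 ng.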